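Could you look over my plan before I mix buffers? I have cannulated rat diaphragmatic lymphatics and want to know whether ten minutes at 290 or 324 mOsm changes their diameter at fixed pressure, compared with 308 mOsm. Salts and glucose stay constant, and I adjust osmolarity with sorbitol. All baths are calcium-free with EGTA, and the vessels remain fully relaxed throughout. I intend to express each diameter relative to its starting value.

Go ahead with your sorbitol baths and baseline normalization. Sorbitol causes trouble when the readout is spontaneous contraction frequency. It slows rat diaphragmatic lymphatics even at constant osmolarity, so changing its dose mixes that slowing with the osmotic response. Your vessels are relaxed in calcium-free EGTA, which leaves no rhythm for it to suppress.

Make all three solutions from one base, match their pH and temperature, and check them on the osmometer. Let each vessel reach a stable diameter at 308 mOsm and your chosen pressure, and make sure it has no leaks. Record the starting diameter, apply one test bath, and measure the same spot ten minutes later.

Give some vessels a change into fresh 308 mOsm solution to capture gradual stretching and any disturbance from the exchange. Calculate percent change as 100 × (final − initial) ÷ initial, and compare each test group with those controls, accounting for vessels that share an animal. Report the result as a change in passive diameter, with its confidence interval.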